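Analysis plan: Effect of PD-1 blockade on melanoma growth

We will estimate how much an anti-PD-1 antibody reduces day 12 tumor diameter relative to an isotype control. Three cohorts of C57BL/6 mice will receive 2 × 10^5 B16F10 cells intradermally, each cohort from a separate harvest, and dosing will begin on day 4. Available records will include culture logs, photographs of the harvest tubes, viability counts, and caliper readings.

Batch eligibility will be settled before any mouse is injected. A harvest qualifies only if it remained below 80% confluence throughout its three to five passages, pelleted gray to white, and is at least 95% viable. Any culture yielding a black pellet will be replaced from frozen stock, whatever its viability.

Viability alone would admit overgrown, dendritic cells, which are alive but establish tumors poorly. Stunted control tumors would leave little growth for the antibody to suppress, and failed takes could be mistaken for cures.

On day 4, before randomization, we will exclude mice with tumors under 2 mm, since these seldom pass 5 mm by day 12. Unless more than 90% of a cohort exceeds 2 mm, we will audit its culture records, counts, and injections.

We will randomize within cohorts and regress final diameter on treatment, cohort, and day 4 diameter, reporting the treatment difference with its 95% confidence interval. Group sizes will allow for controls spanning about 5–15 mm.

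No numerical correction for pigmentation will be attempted, because the evidence supports only the direction of its association with growth.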